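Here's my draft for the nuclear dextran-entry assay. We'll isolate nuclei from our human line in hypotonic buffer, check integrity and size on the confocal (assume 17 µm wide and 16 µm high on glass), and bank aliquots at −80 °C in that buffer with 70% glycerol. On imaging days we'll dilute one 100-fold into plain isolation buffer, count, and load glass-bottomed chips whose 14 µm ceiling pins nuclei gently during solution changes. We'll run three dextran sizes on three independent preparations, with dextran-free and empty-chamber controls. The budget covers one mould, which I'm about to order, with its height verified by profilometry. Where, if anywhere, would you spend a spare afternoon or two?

The mould is the one irreversible purchase, and its grip depends on a 2 µm difference between nucleus and ceiling. A loss of just one eighth of the nuclear height removes that grip. Profilometry will establish that the ceiling is right to specification, but which nuclei supplied the specification?

They were freshly isolated ones in hypotonic buffer, where nuclei tend to swell. Those entering the chip will also have experienced 70% glycerol, storage at −80 °C and abrupt dilution. Concentrated glycerol can draw out water and change chromatin packing, and the round trip may damage envelopes or release nuclear contents.

Wouldn't dilution restore them? It leaves only 0.7% glycerol, so residual viscosity and refractive effects are small. Returning to the original buffer may well restore much of the volume too. But a nucleus is a porous shell around a polymer network, and restoring its surroundings does not guarantee its former dimensions. Recovery to 85% of the original height would give 13.6 µm, and such nuclei could wash away at the first solution change. Any that stayed would be an unusually large subset.

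Would anything planned warn you? Dextran-free and empty-chamber controls deal with optical background, and three preparations cover variation between isolations. All could look excellent while every banked aliquot shared the same change. The integrity check also precedes storage, so it would miss leaks that later passed for dextran entry through pores.

I would spend the afternoons before ordering the mould. Bank one preparation at least overnight, recover it exactly as intended, and measure heights on glass over the length of an imaging session. Include a large, normally excluded dextran in that dish. If the nuclei remain near 16 µm and exclude it, order the 14 µm design. If they are intact but shorter, set the ceiling about 2 µm below their recovered height. If they leak or vary too widely for one ceiling, keep the 14 µm design and use fresh nuclei.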